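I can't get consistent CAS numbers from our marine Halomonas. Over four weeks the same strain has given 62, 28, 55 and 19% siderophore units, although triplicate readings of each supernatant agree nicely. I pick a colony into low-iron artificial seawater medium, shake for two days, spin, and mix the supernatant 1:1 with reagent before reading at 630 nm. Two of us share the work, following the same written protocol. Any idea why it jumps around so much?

My best bet is variable iron contamination between cultures. Your tight triplicates show that the reading is precise, but a micromolar or so of stray iron can strongly suppress siderophore production. The results also fall into a high and a low pair, so first check whether they track who did the work or which bottles were used.

- Iron may be coming from glassware, seawater salts or the colony itself, especially off marine agar 2216, which contains ferric citrate. Use plastic or acid-washed flasks, one batch of medium and a low-iron preculture.

- The cultures may be at different stages after two days, because colonies make uneven inocula. Start from washed preculture at OD600 0.02, fix the volume, shaking and harvest time, and record final OD and pH.

- The assay may differ between days. CAS can develop slowly, and salts and pH affect the color. Use one reagent batch, read after a fixed time, such as 60 minutes in the dark, and always use uninoculated medium plus reagent as the reference. A deferoxamine standard will reveal drift.

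The quickest test is for both of you to grow three cultures on the same day, each with your usual supplies and habits, then both assay all six supernatants. If the difference follows the grower, look at iron and inoculum: good growth with low CAS activity suggests iron, whereas poor growth with low activity suggests inoculum or aeration. If it follows the assayer, compare timing and references. If you agree, suspect weekly batches, and freeze aliquots of one supernatant to include in every run.

Should the scatter persist, treat the carbon and nitrogen stocks with Chelex (not the complete seawater, as it also strips magnesium and calcium) and sample at 24, 48 and 72 hours to find a stable harvest point. Keep the spin identical too, since some Halomonas make amphiphilic siderophores that partly stay with the cells.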